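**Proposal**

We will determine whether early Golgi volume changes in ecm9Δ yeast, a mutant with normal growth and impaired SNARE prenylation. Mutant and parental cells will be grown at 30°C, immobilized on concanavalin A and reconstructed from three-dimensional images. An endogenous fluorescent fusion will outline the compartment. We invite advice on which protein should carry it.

**Review**

The aim rests on one fusion behaving normally in a stressed pathway. Added bulk can interfere with a protein's contacts without lowering its expression. A reporter on the wrong end of a bacterial protein, for example, can hinder its secretion, possibly by covering a signal.

Here the obvious carriers, Anp1 and Mnn9, are wall-building enzymes. Tags probably weaken them, and in ecm9Δ the strain may be unobtainable despite the mutant's good growth. Both are also depleted from its Golgi whatever the tag, so volumes could be underestimated.

Please specify a marker outside the impaired pathway. I recommend Yol107w with C-terminal 3×EGFP, which this mutant already tolerates. Confirm its compartment against Anp1 in wild type, report total and punctate fluorescence beside the volumes, and test whether restoring ECM9 reverses any change.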